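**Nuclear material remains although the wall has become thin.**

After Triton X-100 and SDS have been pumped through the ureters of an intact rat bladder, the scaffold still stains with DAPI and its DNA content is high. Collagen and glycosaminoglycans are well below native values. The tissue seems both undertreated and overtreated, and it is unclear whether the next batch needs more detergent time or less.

**Check drainage first.** Both faults can arise when fluid fills the bladder and escapes only through the urethra. Extending SDS in that state is a poor trade: DNA falls only slightly, while about half of the remaining glycosaminoglycan may go.

**Correct the outlet.** Start with another bladder, because lost matrix cannot be restored. Cut away its apex and pump through both ureters at 3 ml/min. Fluid must leave without collecting or stretching the wall, so reopen or extend the cut as needed. Expect residual DNA to drop to a half or a third, with matrix staying near native.

**Then adjust exposure.** Begin with 1% Triton X-100 for 6 hours and 1% SDS for 2 hours, with deionized water for 1 hour between them and 24 hours afterward. Settle on the briefest SDS step that eliminates nuclei.

**Know the limits.** This advice has a small evidence base, so repeat the staining and assays to confirm the fix. It sets no conditions for larger bladders and does not apply to vascular perfusion.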